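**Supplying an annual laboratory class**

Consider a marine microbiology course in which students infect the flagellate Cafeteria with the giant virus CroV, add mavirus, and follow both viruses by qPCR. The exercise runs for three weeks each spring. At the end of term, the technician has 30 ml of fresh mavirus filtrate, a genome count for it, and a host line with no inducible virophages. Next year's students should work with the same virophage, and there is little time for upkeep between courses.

Mavirus can insert itself into its host's genome and remain there until CroV reactivates it. The technician should therefore store it inside frozen, cloned cells. Freezing the filtrate is quicker, but reportedly leaves no infectious particles.

Carriers are made in the absence of CroV. Within two weeks of harvest, the refrigerated filtrate is passed twice through 0.22 µm membranes, as a single pass lets some giant virus through. Host cultures receive a range of doses and are diluted on alternate days for a week, 1 ml into 20 ml.

Washed cells are then tested by qPCR for polymerase B, because integrase primers can also detect inactive remnants. Copies per genome equal 2^(−ΔΔCt), where ΔCt is the target Ct minus that of a host reference gene, and ΔΔCt is the sample's ΔCt minus that of a one-copy calibrator. Standard curves serve if there is no calibrator. The aim is 0.1–0.3 copies, which implies about 10–26% carriers if integration is independent.

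A suitable culture is spread over several plates at 0.3 cells per 200 µl well and screened a week later. The few positive clones and the unmodified host are cryopreserved by a proven protocol. CroV stays at 4 °C and needs renewal every few months.

Before term, a clone is grown to about 7 × 10⁵ cells/ml and given CroV at a multiplicity of 0.01–0.1. At 90% mortality or more, the lysate is filtered twice and its DNase-resistant genomes are counted, allowing for a possible five- to tenfold overestimate of infectivity. Yield is usually low, so one passage in unmodified host follows, at multiplicities of 0.1 for CroV and at most 0.01 for mavirus. Larger doses suppress the helper. The double-filtered harvest is refrigerated and used within a fortnight, which is a convention rather than a measured shelf life.

The evidence on freezing and long storage is slight, so the technician should rehearse recovery early. This includes replicate inductions, a CroV-infected unmodified control, a check that growth requires CroV, and sequencing.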